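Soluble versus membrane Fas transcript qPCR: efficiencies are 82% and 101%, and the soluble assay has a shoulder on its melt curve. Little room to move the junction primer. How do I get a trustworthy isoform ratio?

Fix the shoulder first, since efficiency correction cannot remove a second product. Your exon 5/7 junction primer is probably mispriming on the abundant membrane transcript.

1. Test each isoform's synthetic template, plus no-template and no-RT controls, and run a 3% gel. Signal from membrane template indicates cross-priming, while signal in water suggests dimers. One correct band with clean controls suggests harmless two-stage melting.
2. Try annealing at 60 to 66°C with 100 to 300 nM primers. Redesign the partner primer, and if possible leave only 4 to 6 junction primer bases across the splice at the 3′ end.
3. Calculate copies from standard curves using one linearized plasmid carrying both amplicons. A reproducible 82% is then usable.

If specificity stays poor, amplify across exon 6 with limited cycles and quantify both products, 63 bp apart, by capillary electrophoresis.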